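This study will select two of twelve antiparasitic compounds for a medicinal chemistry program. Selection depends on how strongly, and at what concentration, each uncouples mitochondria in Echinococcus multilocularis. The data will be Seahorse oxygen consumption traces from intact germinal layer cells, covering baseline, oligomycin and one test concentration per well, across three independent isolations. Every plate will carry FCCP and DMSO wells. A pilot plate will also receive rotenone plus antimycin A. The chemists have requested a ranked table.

**Background.** We will first compare the pilot's inhibitor wells with vehicle and verify the stocks on mammalian cells. These parasite cells can respond to uncouplers while showing no response to rotenone plus antimycin A, although the evidence comes from a single laboratory. Unless the oxygen consumption rate (OCR) falls to a clear plateau, we will not subtract the remainder as non-mitochondrial. Doing so would leave denominators near zero, and noise would decide which compounds advance.

**Endpoint.** Each well will be scored as (OCR after − OCR before) / OCR before, using the readings immediately around the test injection. The earlier reading must be well above that of cell-free wells.

**Ranking.** Compounds that consistently exceed DMSO will be ordered by peak score, shown beside the same plate's FCCP score. Where peaks are similar, the compound acting at the lower concentration will rank higher. Reversal by the inhibitors will not be required.

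**Advancement.** A selected compound must also reduce membrane potential, measured as lower TMRE fluorescence per unit aggregate area than with DMSO.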